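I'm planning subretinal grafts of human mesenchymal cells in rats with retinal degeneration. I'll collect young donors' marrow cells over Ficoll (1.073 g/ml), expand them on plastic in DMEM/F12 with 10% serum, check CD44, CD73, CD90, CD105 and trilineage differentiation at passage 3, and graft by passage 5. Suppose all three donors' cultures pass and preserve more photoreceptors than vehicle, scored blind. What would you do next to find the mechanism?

Let's first work out what reaches the eye. Mesenchymal founders are roughly one in 10,000 to 100,000 marrow mononuclear cells, so we start with mostly blood-lineage cells, and CD44 would not distinguish them. But lymphocytes wash away, and adherent monocytes barely divide in this medium and detach poorly at passage. If we generously allow 10% contamination at first harvest, and mesenchymal cells expand about fourfold per passage, we reach roughly 0.2% three passages later and 0.01% after five. In a graft of 100,000 cells, that means about ten to two hundred contaminants. They would need hundreds to thousands of times the potency of the other cells to rival them, which is unlikely. Adding CD45 and CD14 to the flow panel is cheap, but we can reasonably credit the mesenchymal culture.

Next we compare timescales. Many secreted proteins clear from the eye within hours to days, whereas photoreceptor loss takes weeks. A single injection of conditioned medium could therefore fail even if secretion explains everything. Reach gives us another clue: debris clearance requires contact over tens of micrometres, while diffusible factors could act over hundreds or more.

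So we next map surviving human cells against photoreceptor rescue at about one, three and six weeks, confirming that the preserved photoreceptors are rat cells. Alongside, we compare live cells with killed cells, fibroblasts and vehicle, and test conditioned medium against unconditioned medium on degenerating retinal explants, replenishing it daily and including a transwell arm. Our leading hypothesis is paracrine support, which predicts rescue beyond the graft and without contact. We then profile secretions from all three donors, block the strongest candidates, and test whether knockdown removes protection in vivo and add-back restores it. If rescue instead hugs the graft, we look for ingested rhodopsin and test phagocytosis, particularly if our rats have a clearance defect.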